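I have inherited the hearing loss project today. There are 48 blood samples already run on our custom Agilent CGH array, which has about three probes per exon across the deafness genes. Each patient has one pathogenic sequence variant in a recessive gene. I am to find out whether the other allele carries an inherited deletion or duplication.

A missing exon gives me only three probes. ADM-2 rewards length as well as depth, so that deletion might scrape past 6 while a long baseline ripple clears 8. Tightening could discard half of what is real.

So I will use 6, with centralization and GC correction but without Fuzzy Zero, accepting two or more probes with an absolute mean log2 ratio over 0.3. Then comes the decisive test: at least a third of the probes, or two in a three-probe call, must reach −0.8 or +0.5. Non-mosaic changes should approach those heights, whereas ripples rarely do.

I need to view every profile, uncalled exons included, grade candidates against their neighbours and the noise, and get a second reader. Reportable findings go to qPCR. I want derivative log ratio spreads no higher than 0.2, will redo arrays at 0.3 or above, and will duplicate some samples to gauge misses.

Support for these exact cutoffs is thin. I will first try them on small confirmed variants and refuted calls, loosening them if real ratios look compressed.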